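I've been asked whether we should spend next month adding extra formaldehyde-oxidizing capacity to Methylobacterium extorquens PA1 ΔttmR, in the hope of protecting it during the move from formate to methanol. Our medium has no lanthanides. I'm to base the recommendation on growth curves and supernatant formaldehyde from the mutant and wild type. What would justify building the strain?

The project assumes that formaldehyde builds up inside the cells, and those data can't tell me that. Under these conditions, ΔttmR lags and puts several times the wild-type level into the medium, yet stays viable with a normal internal pool. I could spend a month treating poisoning that isn't there. I'll therefore lyse pellets for formaldehyde and plate for survivors throughout the lag, in both strains. I'll recommend the protective construct only if the mutant's internal level is raised and its viability falls. Otherwise, the month goes to investigating the lag.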